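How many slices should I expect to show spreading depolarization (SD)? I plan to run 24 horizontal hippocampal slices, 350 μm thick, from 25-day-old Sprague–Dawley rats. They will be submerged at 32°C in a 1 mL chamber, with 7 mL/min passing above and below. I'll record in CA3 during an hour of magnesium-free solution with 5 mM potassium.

Best answer: Slow magnesium washout is the standard worry, but seven bath volumes a minute is ample exchange.

You are forecasting a spontaneous event, and the temptation is to take the figure from anyone who uses your solution. But different tissues can answer one stimulus with different events, so a figure is only dependable for a matching preparation.

The encouraging figure here, SD in about 80% of slices, belongs to mice with two-sided flow, and even mice drop to about 20% with flow above only. Borrow it and you would expect nineteen slices with SD, then blame your rig.

Expect few or none. Species and chamber largely determine this response, for reasons still unproven, and submerged rat slices mostly give seizure-like events, even when young and well superfused. Make those your primary outcome, anticipating about eighteen slices, or anywhere from 50% to 90%, and log SD as an exception. If you need spontaneous SD, put mouse slices in your present chamber or rat slices in a true interface chamber.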